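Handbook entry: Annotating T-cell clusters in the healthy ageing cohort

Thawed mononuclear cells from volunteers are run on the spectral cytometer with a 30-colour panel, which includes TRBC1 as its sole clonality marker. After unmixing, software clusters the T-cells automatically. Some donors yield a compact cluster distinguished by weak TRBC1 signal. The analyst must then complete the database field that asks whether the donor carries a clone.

1. Enter "indeterminate". TRBC1-only staining often produces artefactual dim subsets in people without malignancy, and clustering cannot authenticate them.
2. Redefine the population without TRBC1, omitting γδ cells. Cells grouped by weak signal inevitably look uniformly weak.
3. Stain another aliquot for both TRBC1 and TRBC2, acquiring at least 200 events in that population. Seeing both isoforms resolves the ambiguous cells.
4. Record a clone only if one isoform exceeds 85% or an independent clonality assay supports it. Otherwise, staining artefacts will inflate the cohort's clone count.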